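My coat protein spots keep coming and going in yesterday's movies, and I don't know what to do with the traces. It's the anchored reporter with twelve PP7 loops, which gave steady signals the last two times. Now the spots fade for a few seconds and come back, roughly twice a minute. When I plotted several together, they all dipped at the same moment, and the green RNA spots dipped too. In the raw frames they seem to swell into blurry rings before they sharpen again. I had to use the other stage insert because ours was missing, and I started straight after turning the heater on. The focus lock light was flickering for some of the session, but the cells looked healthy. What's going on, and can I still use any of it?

Your focus is moving. Simultaneous dips in both colours, with spots swelling into rings, mean defocus rather than coat protein coming off. Most likely the focus lock was hunting because the borrowed insert let the dish move, made worse by the stage still warming up.

Before the next run:

- Seat the insert flat, clamp the dish, and check that no tubing or cables pull on it.
- Let the heater settle for at least an hour, then give the dish 10 to 15 minutes.
- Apply fresh, bubble-free oil and confirm that the lock light stays steady.
- Film stuck beads for five minutes with the lock on, then off. Oscillation only with it on implicates the lock. If it persists, see whether it follows the heater cycling.

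You can probably rescue spot counts, colocalisation and slow intensity trends. Flag bad frames using the median green spot width, drop them from both channels with a frame or two either side, and treat them as missing data rather than zeros. Let the tracker bridge those gaps, and don't rely on dividing by green, because the colours defocus differently.

I wouldn't take dwell times or fast kinetics from these movies, since an interruption every 30 seconds breaks up the events. If the remaining frames are steady, the reporter is behaving just as it did before.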